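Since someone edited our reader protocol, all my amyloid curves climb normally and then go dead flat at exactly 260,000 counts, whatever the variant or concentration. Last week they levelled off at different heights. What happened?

Your detector is saturating, almost certainly because the edit raised the gain. An identical, perfectly flat ceiling across samples is an instrument limit, and 260,000 is the overflow value on many BMG readers. The aggregation itself is probably fine.

Open a data file from last week, which should store its settings, and compare it with the current protocol. Restore the old gain, and check whether automatic gain adjustment was switched on, since adjusting to a dim starting well leaves no room for the signal to grow. If the gain is unchanged, look at the filters or bandwidths, focal height, and top versus bottom reading. Check that shaking, temperature and read interval weren't edited too, as these change the kinetics.

To confirm, reread a finished plate at lower gain, and the different plateau heights should reappear. If the old settings are lost, set a fixed gain that puts your brightest endpoint well at about half of full scale.

The clipped parts of the curves can't be recovered. Readings below the ceiling still show when aggregation began, and rereading gives you endpoints, but don't normalise to the false plateau, because the half-times will come out too short. Repeat any runs you need for fitting, and save the corrected protocol as your own copy.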